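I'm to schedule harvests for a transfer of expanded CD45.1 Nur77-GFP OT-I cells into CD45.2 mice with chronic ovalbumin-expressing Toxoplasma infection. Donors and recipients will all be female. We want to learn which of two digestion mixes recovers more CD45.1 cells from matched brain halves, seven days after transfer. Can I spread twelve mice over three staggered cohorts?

Rejection over male antigens isn't a concern with female donors.

This does resemble a setup in which an indicator loses touch with what it is meant to indicate. In expanded cells a week into a chronically infected host, GFP can be the same with or without antigen, for unknown reasons. Anyone asking about recognition needs dye dilution against parental-strain controls, or risks a false negative.

That could well happen to GFP in our cells, but it harms only conclusions drawn from GFP. Our endpoint is a CD45.1 count, and a donor counts once however green it is.

So the ordinary schedule stands, with no dye or parental group. I'll run three cohorts of four, harvest each on its own day seven, alternate which half gets which mix, and compare yields as pairs within mice.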